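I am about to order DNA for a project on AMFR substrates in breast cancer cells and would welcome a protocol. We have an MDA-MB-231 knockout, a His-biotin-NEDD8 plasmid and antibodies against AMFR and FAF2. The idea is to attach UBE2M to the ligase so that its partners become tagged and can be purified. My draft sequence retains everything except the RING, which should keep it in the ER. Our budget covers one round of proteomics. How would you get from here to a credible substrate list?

The customary design is the one you drafted, and its weakness is that an intact membrane region can leave you with a fusion that is made but hardly labels anything. You could spend your only run on background. AMFR does not need its anchor to tag an anchored substrate, and its ubiquitin-binding CUE domain can be enough.

1. Order three UBE2M fusions, all lacking the RING: CUE alone, CUE through the E2-binding G2BR region, and your draft for comparison. If you can afford just one, order CUE through G2BR.
2. Introduce each into the knockout together with His-biotin-NEDD8. Set up unfused AMFR in parallel to define background.
3. Probe lysates for the fusion and for overall NEDD8 conjugation. Then pull down the tagged proteins and probe for modified FAF2.
4. Drop any construct that fails to exceed background in either activity test. This is the decision that protects your budget, and good expression or ER localization should never override it.
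5. Scale up two active fusions if possible, because moving a fragment boundary can change the yield considerably. Add unfused UBE2M and a binding-defective fragment as controls, as CUE may also grab proteins ubiquitinated by other ligases.
6. Purify on nickel resin and then streptavidin, and submit the samples. Look for familiar partners such as FAF2 and BAG6. Do not assume that the longer list is the more specific one.
7. Follow up with intact AMFR, using endogenous co-immunoprecipitation, binding between purified proteins, and denaturing ubiquitination assays after raising or lowering the ligase.

Compact fusions may give UBE2M easier access to substrates or its E1, but that explanation is unproven. The preference for them rests on qualitative evidence with one benchmark substrate, so step 3 is worth doing in your own cells. The false-positive rate is unknown, and proteins recognized inside the bilayer may escape detection.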